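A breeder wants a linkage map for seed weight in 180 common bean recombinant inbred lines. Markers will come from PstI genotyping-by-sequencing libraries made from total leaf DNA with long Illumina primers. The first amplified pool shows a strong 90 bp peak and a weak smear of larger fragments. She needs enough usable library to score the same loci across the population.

PCR yield scales as starting copies × (1 + efficiency)^cycles. Mitochondrial DNA is multicopy, and short products amplify efficiently, so even occasional mispriming can compete with marker fragments. This dimer-like peak is probably mitochondrial, although mispriming remains inferred. Later cleanup cannot undo the competition, so reduce both template and priming. Treat ground leaf with buffered 0.5% Triton X-100, spin at 200 g for 10 minutes and extract the nuclear pellet. Amplify with two-step 95°C/72°C cycling. Confirm that the peak shrinks before size-selecting and sequencing for the map.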